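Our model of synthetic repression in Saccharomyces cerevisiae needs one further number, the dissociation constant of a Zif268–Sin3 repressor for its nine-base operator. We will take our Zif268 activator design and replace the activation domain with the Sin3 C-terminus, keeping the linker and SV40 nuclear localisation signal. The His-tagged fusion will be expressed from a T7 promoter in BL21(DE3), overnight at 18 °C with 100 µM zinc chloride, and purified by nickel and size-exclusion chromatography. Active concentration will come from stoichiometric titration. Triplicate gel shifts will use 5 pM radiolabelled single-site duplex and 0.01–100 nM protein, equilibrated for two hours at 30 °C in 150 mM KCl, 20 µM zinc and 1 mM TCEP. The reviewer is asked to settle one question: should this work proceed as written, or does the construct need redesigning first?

Let's ask what could make this construct give us the wrong dissociation constant. We might worry that the Sin3 C-terminus will not repress, since recruitment of the deacetylase depends on which part of Sin3 we include. That matters for the circuit in yeast, but our number concerns operator binding, which the three zinc fingers perform without any yeast partners. The new domain could alter affinity through bulk or charge, but we are measuring the actual fusion, so any such effect belongs in the answer. The same goes for the basic localisation signal.

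Could the fusion fold badly in E. coli? Possibly, but cool expression with zinc is a sensible start, size exclusion removes aggregates, and stoichiometric titration corrects for inactive protein. If only a fifth were active, we would correct the concentrations fivefold. We have no evidence of a failure that would justify redesign. Zinc is also ample, since 100 nM protein needs 0.3 µM and we supply 20 µM, with TCEP keeping the cysteines reduced.

Next we compare the probe with the affinity. Zif268 typically binds in the range of tens of picomolar to a few nanomolar, depending on conditions. Our 5 pM probe distorts the fit appreciably only if the constant falls below about 50 pM, while 100 nM protein should reach saturation. The titration covers the likely range.

Is two hours enough? The slowest approach to equilibrium, at low protein, is set by dissociation. We want about five half-lives, so the complex needs a half-life below roughly 24 minutes. Assuming an association rate of 10⁷ per molar per second, a 100 pM complex has a half-life of about 12 minutes, and a 1 nM complex about one minute. Tighter binding or slower association could exceed our limit. Nothing stated excludes that, but the remedy would be a longer incubation, with no change to the protein.

We can be fairly confident, then, that the work should proceed with the construct as written. In the first gel shift, we should leave a duplicate titration for six hours to confirm that the midpoint does not move.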